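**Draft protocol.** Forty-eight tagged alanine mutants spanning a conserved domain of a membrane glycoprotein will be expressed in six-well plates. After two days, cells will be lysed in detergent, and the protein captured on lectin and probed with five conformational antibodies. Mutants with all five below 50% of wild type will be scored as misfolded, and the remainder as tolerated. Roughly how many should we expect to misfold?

**Comments.** The draft treats the count as a property of the domain, although it will be obtained from a single kind of extract. Isolating a molecule may change its accessible surfaces or favor part of the population, so an identical cutoff can give different totals in different preparations.

No number can be promised. Lectin capture from lysates can flag as little as a tenth as many mutants as cell staining, or the two can largely agree. The large gap is unexplained and thinly documented, so it cannot serve as a multiplier. The risk is that your "tolerated" column will contain sensitive positions.

That label requires evidence from membrane-associated protein as well as ELISA. Please add these steps:

1. Titrate lysate and antibodies into the linear range on wild type.
2. Set aside mutants with tag signal below about 40%.
3. Test all the rest, ELISA passes included, by flow cytometry of fixed, permeabilized cells, keeping your 50% rule.
4. Replicate disagreements and check them against surface delivery.
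5. Report both counts, and score as tolerated only mutants that retain binding in both formats.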